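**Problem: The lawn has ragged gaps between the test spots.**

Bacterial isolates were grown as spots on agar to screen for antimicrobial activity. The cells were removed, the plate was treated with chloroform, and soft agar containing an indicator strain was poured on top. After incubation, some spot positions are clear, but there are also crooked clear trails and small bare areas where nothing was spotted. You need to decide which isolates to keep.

Most people first blame the overlay and discard the plate, which can lose a real producer. A poorly diffusing peptide can remain on the surface, where molten agar apparently sweeps it into streaks and detached patches, sometimes far away. The nearest isolate may therefore be inactive.

Record all clearing, and treat any spot crossed by a trail or patch as unresolved. Retest candidates one per plate, including every isolate if the source is unclear, alongside a producer-free plate. Keep those whose inhibition recurs, whatever its shape. Suspect faulty overlays if the control has similar gaps.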